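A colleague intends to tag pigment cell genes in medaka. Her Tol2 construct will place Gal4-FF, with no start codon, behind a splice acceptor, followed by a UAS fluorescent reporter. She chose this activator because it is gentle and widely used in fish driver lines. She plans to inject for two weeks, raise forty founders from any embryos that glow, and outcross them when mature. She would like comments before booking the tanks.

The plan needs an embryo comparison before any fish are raised. In a zebrafish Tol2 fusion trap with a 14xUAS reporter, Gal4-FF makes injected embryos dimmer and returns at most a third of the lines that Gal4-VP16 does. Medaka may behave similarly, in which case forty founders could give her nothing. Success in driver lines does not settle the matter, and neither does seeing some glow.

She should build a Gal4-VP16 version and sequence both plasmids. She should then inject each at the same dose, with and without transposase, and photograph all four groups at one developmental stage with identical settings. The groups without transposase should show no reporter signal, allowing for the natural autofluorescence of medaka pigment cells. The remaining two can then be compared for brightness.

Toxicity is not enough reason to exclude Gal4-VP16, as very bright zebrafish trap larvae can look normal. She can check her own carriers against noncarrier siblings for subtler harm.

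I recommend postponing the booking until the images are in, and trying Gal4-VP16 first if Gal4-FF is clearly fainter.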